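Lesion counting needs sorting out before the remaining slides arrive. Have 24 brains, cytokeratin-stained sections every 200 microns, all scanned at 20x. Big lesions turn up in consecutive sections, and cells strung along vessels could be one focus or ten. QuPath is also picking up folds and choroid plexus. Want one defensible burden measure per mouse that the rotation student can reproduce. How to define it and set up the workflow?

Use tumor area fraction: total cytokeratin-positive tumor area divided by total evaluable brain area, each summed across all of a mouse's sections. With systematic sampling this estimates volume fraction, so large lesions properly contribute to several sections and nobody has to decide whether a vascular string is one focus or ten.

Build one QuPath project with blinded filenames and a fixed anatomical range. Set stain vectors if chromogenic, detect tissue with a thresholder, and have the student subtract folds, ventricles and choroid plexus using an illustrated exclusion guide. Choroid plexus really expresses keratin, so adjusting the threshold won't remove it. Score meningeal and intraventricular tumor separately.

Next, apply one saved pixel threshold at about 1 micron per pixel, discarding objects below roughly 30 square microns. Tune it on high-burden, low-burden and tumor-free sections, then lock the script and QuPath version. If staining varies too much, train a pixel classifier across batches. Review every overlay, and have both of you independently process four or five brains to check agreement.

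Report one value per mouse. If edema or brain size differs between groups, add Cavalieri volume, which is summed tumor area times the 200 micron spacing. Should reviewers want counts, provide foci per square millimeter, merging profiles within a preset distance such as 50 microns.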